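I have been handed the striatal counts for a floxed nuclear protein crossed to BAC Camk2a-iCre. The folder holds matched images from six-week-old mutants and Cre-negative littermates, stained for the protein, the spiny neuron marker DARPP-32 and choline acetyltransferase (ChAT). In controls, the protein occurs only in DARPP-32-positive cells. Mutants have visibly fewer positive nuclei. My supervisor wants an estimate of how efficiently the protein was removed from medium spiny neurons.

Before assigning the loss to spiny neurons, I should ask whether another population contributes. This driver also recombines in most striatal cholinergic interneurons, roughly 80%. That changes the interpretation when those cells normally make the protein, particularly if they account for most of the positive nuclei.

Here the controls already answer the question. All the signal lies in DARPP-32-positive cells, so the cholinergic interneurons contribute no positive nuclei that could be lost. Recombination in them cannot alter this count, and I do not need a reporter cross to interpret it.

I will proceed in the ordinary way. With genotypes hidden, I will apply one threshold to matched fields and score the fraction of DARPP-32-positive cells with a stained nucleus. I will average within each mouse, divide the mutant mean by the control mean, and subtract that ratio from one. I will also compare DARPP-32 cell density to check that the neurons are still present. If it is preserved, I can report the result as the efficiency of protein removal from spiny neurons.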